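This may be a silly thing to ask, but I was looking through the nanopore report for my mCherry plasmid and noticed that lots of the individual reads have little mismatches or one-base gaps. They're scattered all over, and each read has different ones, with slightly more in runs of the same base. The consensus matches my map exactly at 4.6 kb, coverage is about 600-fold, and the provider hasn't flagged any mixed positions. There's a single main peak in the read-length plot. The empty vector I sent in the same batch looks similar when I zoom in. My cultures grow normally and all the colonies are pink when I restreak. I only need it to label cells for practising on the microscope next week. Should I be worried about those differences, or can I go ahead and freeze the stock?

Go ahead and freeze the stock. Scattered mismatches and one-base gaps are normal errors in individual nanopore reads, especially in runs of the same base, whose length is hard to judge from the electrical signal. A real mutation would show up at the same position in many reads. An exact consensus at 600-fold coverage, with no mixed positions and a single length peak, is just what you want to see.

Grow a pink colony overnight with the usual antibiotic, mix 500 µL of culture with 500 µL of sterile 50% glycerol, and store it at −80 °C. When you need cells, scrape a little from the top without thawing the tube. Keep the leftover sequenced miniprep at −20 °C as a backup.

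For next week, streak a plate two or three days ahead and grow your culture with good aeration, since mCherry needs oxygen and a little time to mature. About 1 µL on a 1% agarose pad will hold the cells still, and either an mCherry or a Texas Red filter set will work. Bring the empty vector cells too, so you can see what background looks like at the same exposure.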